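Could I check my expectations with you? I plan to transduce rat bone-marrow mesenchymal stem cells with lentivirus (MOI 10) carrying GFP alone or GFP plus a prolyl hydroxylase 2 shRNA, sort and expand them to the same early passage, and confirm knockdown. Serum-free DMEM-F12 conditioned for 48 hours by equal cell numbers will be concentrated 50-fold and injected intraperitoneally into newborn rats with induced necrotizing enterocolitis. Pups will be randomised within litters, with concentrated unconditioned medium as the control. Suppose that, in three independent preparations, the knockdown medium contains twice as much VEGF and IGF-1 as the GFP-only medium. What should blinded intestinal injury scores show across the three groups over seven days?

Prolyl hydroxylase 2 marks HIF-1α for destruction when oxygen is plentiful, so knocking it down makes the cells behave as though partly hypoxic and secrete more repair factors. Ordinary mesenchymal stem cell medium already contains factors that support epithelial survival and damp inflammation. Extra IGF-1 should help enterocytes resist apoptosis, and extra VEGF should support the immature gut's microvessels.

Could viral transduction or concentrating the medium create a difference by itself? Both cell populations share the MOI, GFP, sorting and passage, and all three media are concentrated and injected alike, so neither should favour the knockdown group. Randomising within litters also spreads maternal effects across treatments.

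I'd therefore expect the highest injury scores with unconditioned medium, intermediate scores with GFP-only medium, and the lowest with knockdown medium, with fewer pups reaching severe necrosis. Twice the growth factor needn't mean half the injury, and the gap between the conditioned media may be modest. Score pups that die or are euthanised early along with those reaching day seven.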